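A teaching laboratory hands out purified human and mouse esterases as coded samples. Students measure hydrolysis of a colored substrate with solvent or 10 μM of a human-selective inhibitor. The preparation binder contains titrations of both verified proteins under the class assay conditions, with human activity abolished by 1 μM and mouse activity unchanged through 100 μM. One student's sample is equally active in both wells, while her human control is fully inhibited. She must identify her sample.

Readings like these arise by dividing the blank-corrected rate with inhibitor by the rate with solvent.

Question 1. When can a high dose mislead?

Answer. It can mislead when selectivity is known only from cells, because the supposedly resistant enzyme may be inhibited once purified. Both enzymes then need titrating before a dose is chosen.

Question 2. Does that concern apply here?

Answer. It does not. The binder's curves cover these purified proteins in this assay, and 10 μM separates them cleanly.

Question 3. Which enzyme does she have?

Answer. She has the mouse esterase, and the usual single-dose reading is sufficient.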